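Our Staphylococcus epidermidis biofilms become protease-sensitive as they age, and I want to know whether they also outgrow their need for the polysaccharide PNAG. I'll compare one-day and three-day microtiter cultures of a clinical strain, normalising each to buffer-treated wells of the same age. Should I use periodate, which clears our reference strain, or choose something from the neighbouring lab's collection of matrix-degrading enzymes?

Unequal starting biomass is the first objection most people will make, but your age-matched controls give each culture its own baseline. The subtler issue is that your interesting outcome would be nothing happening. A network may persist because the targeted strand no longer matters, or because the treatment only blemished it.

Periodate can't separate those possibilities. PNAG-dependent biofilms sometimes survive it, probably because ring opening doesn't sever the backbone, and a sensitive reference is no guarantee against this. You might conclude that protein replaces PNAG with age when it has simply joined it.

Go to the enzymes and ask for dispersin B, which cuts PNAG and so tests the dependence directly. Apply 20 µg/ml for 30 minutes at 30°C at both ages. Periodate works consistently for some labs, so compare it side by side if you hope to use it later. If three-day biofilms detach with dispersin B as well as protease, they need both PNAG and protein, however well they resist periodate.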